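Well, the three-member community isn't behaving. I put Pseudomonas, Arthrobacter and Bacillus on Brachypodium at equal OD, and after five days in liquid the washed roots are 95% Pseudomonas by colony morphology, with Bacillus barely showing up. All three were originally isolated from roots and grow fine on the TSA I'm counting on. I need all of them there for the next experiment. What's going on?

Most likely Pseudomonas is simply outcompeting the others, which is common in liquid, where a fast, motile strain can reach the whole root and take most of the exudate. The others may still be there in useful numbers, since 5% of 10^7 is 5 × 10^5.

These are the causes I'd consider, in order:

1. Pseudomonas has a growth and numerical advantage. Equal OD usually supplies fewer CFU of the larger Bacillus cells. Calibrate each strain by plating, then try Bacillus and Arthrobacter at 10^6 CFU/mL each, with Pseudomonas at 10^3 to 10^4. Leave out any sucrose and sample earlier, because starting ratios tend to wash out with time.
2. Pseudomonas is inhibiting Bacillus, as many root isolates do. Give the other two a 48-hour head start, or substitute a more compatible Pseudomonas.
3. Bacillus holds on poorly in your conditions, even alone. Use fresh vegetative cells and gentler shaking, or move to agar or sterile sand, where spatial separation also helps coexistence.
4. The plates are hiding the minority members. Count Bacillus spores after 15 minutes at 80°C, remembering that this misses vegetative cells. TSA with colistin at about 10 µg/mL should suppress Pseudomonas, but first confirm that your other two grow normally on it. Keep plates four or five days for Arthrobacter.
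5. Washing is removing Bacillus. If your strain clumps, it may build a thick root biofilm that shears off before plating. Photograph roots before and after washing to check, rinse with just two slow dips, and break up clumps in the harvested sample before diluting.

To tell these apart in one run, inoculate each strain alone, the three pairs, and the trio both as before and with reduced, delayed Pseudomonas. Use four or five plants each, and plate roots and liquid on days two and five. A strain that is scarce alone has a colonization or recovery problem, while one that falls only with Pseudomonas is being outcompeted or inhibited. Spotting them next to each other on agar will reveal strong inhibition within a couple of days.

If you must start the next experiment now, I'd use sterile sand, establish Bacillus and Arthrobacter first, and add a hundredfold less Pseudomonas two days later. Aim for reproducible counts of all three, as equal shares are unlikely.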